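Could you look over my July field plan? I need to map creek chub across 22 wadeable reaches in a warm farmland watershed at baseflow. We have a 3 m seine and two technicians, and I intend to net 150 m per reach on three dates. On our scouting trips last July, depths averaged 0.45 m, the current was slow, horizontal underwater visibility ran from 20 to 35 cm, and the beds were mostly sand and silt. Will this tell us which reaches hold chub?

Your seining plan suits these streams. A small seine becomes a poor first choice when open-water fish such as chub can be seen and identified underwater. Once visibility exceeds about 1 m, snorkeling often detects them two to three times as frequently. Your visibility is 35 cm at best, so a snorkeler would seldom get close enough to identify a fish. Go ahead with the net.

Seine all wadeable habitat in each 150 m reach with consistent effort, and keep all three dates within the summer baseflow period. On every visit, record whether you caught chub, along with clarity, depth, velocity and temperature. Then fit an occupancy model in which the logit of detection probability depends on those measurements, including depth squared.

Use the fitted per-visit detection, p, to judge the empty reaches. Three independent visits miss an occupied reach with probability (1 − p)^3, which would be about 13% if p were 0.5. Look at the uncertainty interval too, and add visits wherever the risk is more than your map can tolerate.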